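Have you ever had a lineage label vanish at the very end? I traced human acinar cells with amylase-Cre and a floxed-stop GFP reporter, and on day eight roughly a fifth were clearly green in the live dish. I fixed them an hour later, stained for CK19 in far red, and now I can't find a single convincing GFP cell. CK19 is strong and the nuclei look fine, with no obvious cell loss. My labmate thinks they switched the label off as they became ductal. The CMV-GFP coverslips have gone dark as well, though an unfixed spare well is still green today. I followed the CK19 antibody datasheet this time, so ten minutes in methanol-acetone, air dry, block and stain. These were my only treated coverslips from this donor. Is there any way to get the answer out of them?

Yes, you can very probably rescue them with an anti-GFP antibody. Methanol-acetone and drying destroy GFP fluorescence, but retained protein is usually still detectable. Your dark CMV-GFP coverslips point to fixation, and becoming ductal wouldn't reverse Cre excision.

1. Keep the coverslips in PBS at 4°C in the dark. If mounted, soak them off without prising.
2. Test a fixed CMV-GFP coverslip first, with untransduced cells as a negative if available. Reblock, then apply a polyclonal anti-GFP at around 1:500 overnight at 4°C. Choose a different host from your CK19 antibody; chicken is convenient.
3. Use a cross-adsorbed secondary for an hour. Alexa Fluor 555 or 568 avoids much of the green autofluorescence, provided your reporter has no red component.
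4. Once that works, stain the treated coverslips and score GFP/CK19 double positives.

The main uncertainty is how much soluble GFP washed out, since solvents don't crosslink it. If the signal is weak, try tyramide amplification, and treat percentages cautiously if far fewer than a fifth stain. Failing that, the spare well can show conversion without treatment, provided it carries the lineage label.

Fix that well, and future coverslips, in 4% paraformaldehyde for 15 minutes, then permeabilise with 0.2% Triton, checking that CK19 still stains.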